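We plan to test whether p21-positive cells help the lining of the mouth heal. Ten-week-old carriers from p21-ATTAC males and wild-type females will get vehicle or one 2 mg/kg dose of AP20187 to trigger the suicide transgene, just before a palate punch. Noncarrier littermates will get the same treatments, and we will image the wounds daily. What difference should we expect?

Most people would worry that the drug itself affects healing, but your noncarriers cover that. My concern is that you are treating possession of a construct as proof that it works in every cell. When an intervention misses some of its targets, they dilute its apparent effect. Cultured cells given several plasmids often fail to express them all despite taking up plenty of DNA, and nobody knows why.

Your carriers will all be heterozygous. In skin, that dose can delay closure in homozygotes yet have no clear effect in heterozygotes, probably because one copy supplies too little of the killing caspase. I suspect your curves could overlap even if the cells matter.

Results differ between labs, and the palate needs its own check. Intercross carriers, identify the homozygous quarter by genomic qPCR, and use them for both drug and vehicle, ideally alongside heterozygotes. Keep your injection time, since skin makes p21 from stored mRNA as early as 90 minutes after injury. Count cells with p21 protein at 24 hours, separating epithelium from connective tissue, and compare closure on days 1–3.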